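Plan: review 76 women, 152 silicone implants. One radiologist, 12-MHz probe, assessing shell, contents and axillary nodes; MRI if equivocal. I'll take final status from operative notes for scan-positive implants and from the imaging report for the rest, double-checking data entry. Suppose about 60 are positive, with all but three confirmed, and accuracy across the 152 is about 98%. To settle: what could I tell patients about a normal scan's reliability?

I could tell patients nothing about a normal scan's reliability from this design. The roughly 92 scan-negative implants take their final status from the imaging itself, so they count as correct automatically. A missed rupture would be entered as a true negative, however carefully the data were checked.

The 98% is 57 confirmed ruptures plus 92 assumed intact, out of 152. Sensitivity and negative predictive value are both 100% by construction. This matters because intracapsular ruptures can be silent and missed on ultrasound. If, for illustration, 15 of the 92 were ruptured, negative predictive value would be about 84% and sensitivity 79%, yet my table would look identical. MRI for equivocal scans does not check those confidently read as normal.

What I can report is that about 95% of positive scans (57 of 60) were confirmed at surgery. To assess normal scans, I need an independent reference, such as blinded MRI of all scan-negative implants or a random sample, plus operative findings for any removed anyway.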